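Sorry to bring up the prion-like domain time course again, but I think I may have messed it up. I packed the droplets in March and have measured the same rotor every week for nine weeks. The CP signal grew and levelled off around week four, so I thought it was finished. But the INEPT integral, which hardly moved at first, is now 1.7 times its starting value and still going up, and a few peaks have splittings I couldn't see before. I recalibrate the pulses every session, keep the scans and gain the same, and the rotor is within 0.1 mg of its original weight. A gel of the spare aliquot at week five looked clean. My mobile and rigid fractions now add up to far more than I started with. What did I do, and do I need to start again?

You probably did nothing wrong, and needn't start again. My best bet is that the remaining mobile protein is tumbling faster, which can continue after CP levels off. Faster motion lengthens T2, so more signal survives the INEPT delays and lines sharpen enough to reveal J splittings. The evidence for this is mixed and it may not hold for your protein, so check it.

Also, CP and INEPT have different, motion-dependent efficiencies, so their sum needn't stay constant.

The causes worth considering are, in order:

1. Intact protein has become more mobile with age. You would see sharper peaks at the old shifts and an unchanged molecular mass. That would be a real result, worth checking in an unspun sample. Confirm there that the droplets haven't dissolved.
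2. A trace protease came through the purification. Your gel tested a different aliquot four weeks ago and could have missed small peptides, which give strong, sharp INEPT signals. Look for new terminal residue peaks and fragments. Add a purification step, inhibitors and 1 mM EDTA if compatible.
3. Microbes have grown in the rotor. Free amino acids, acetate, lactate or a pH change would point this way. Use filtered buffer, a disinfected rotor and 0.02% sodium azide.

Keep sampling, adding proton and carbon T2 measurements. Divide each INEPT integral by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. If the rise disappears, faster motion explains it.

Before opening the rotor, record an INEPT-based proton-carbon 2D and compare its shifts with your earliest data. Add a direct carbon spectrum, looking for sharp new carboxylate peaks. Then recover the contents, dissolve a portion in urea or guanidine, and run LC-MS alongside the spare and any frozen starting material. A Tris-tricine gel of a urea-dissolved portion is the fallback, though it can miss the smallest pieces.

If the protein is intact, keep the series and fit the two signals separately, without forcing INEPT to decay. If it is cleaved, repeat it. Your early weeks may well stand, but confirm the plateau, since cleavage can alter aggregation. Next time, store several aliquots beside the rotor and freeze one each session. Include a fully relaxed direct carbon spectrum too, with a delay of five times the longest T1, to give you a total that should stay constant.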